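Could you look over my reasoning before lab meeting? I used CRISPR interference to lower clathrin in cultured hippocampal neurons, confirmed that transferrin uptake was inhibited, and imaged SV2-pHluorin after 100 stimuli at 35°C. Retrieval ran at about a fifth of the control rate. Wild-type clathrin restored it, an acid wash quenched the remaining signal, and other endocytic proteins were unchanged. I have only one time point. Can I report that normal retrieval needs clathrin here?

Traces like these arise when clathrin drops below what terminals need, leaving reporter exposed to the bath. Trouble comes when retrieval looks normal: a quarter of the usual clathrin can sustain it despite poor transferrin uptake, with collapse only near an eighth. Claiming independence then would be premature. Your retrieval has already slowed fivefold, so your depletion was evidently sufficient. Go ahead and report dependence from this time point, showing initial decay slopes beside your controls. Since published results are mixed, confirm it across your independent cultures and limit the claim to these conditions.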